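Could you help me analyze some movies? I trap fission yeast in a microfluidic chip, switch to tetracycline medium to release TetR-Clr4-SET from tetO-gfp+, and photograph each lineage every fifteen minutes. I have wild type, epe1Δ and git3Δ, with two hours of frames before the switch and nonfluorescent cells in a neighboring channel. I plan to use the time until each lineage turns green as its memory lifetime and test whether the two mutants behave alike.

Start with the frames before the switch, since your lifetimes are comparable only if the strains began similarly silenced. Although git3Δ lowers Epe1 and increases boundary spreading, it can leave this reporter poorly silenced, whereas epe1Δ starts off. Evidence is sparse, so check your own cells.

Measure background-subtracted intensity per cell, set the off threshold at the 99th percentile of your nonfluorescent cells, and compare the full distributions with wild type. Image an unsilenced control too.

For strains that match, plot the fraction of initially off lineages still off against both divisions and hours.

If git3Δ is shifted, report an initial silencing defect and leave its inheritance unresolved. A partly expressing cell may cross your threshold early simply because it started nearer to it. Rescaling each curve to begin at one hides this without equalizing the chromatin.

If git3Δ has a distinct off group, you could sort it beforehand, check H3K9 methylation by ChIP, and film it with and without tetracycline. The resulting lifetimes would describe only that subset.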